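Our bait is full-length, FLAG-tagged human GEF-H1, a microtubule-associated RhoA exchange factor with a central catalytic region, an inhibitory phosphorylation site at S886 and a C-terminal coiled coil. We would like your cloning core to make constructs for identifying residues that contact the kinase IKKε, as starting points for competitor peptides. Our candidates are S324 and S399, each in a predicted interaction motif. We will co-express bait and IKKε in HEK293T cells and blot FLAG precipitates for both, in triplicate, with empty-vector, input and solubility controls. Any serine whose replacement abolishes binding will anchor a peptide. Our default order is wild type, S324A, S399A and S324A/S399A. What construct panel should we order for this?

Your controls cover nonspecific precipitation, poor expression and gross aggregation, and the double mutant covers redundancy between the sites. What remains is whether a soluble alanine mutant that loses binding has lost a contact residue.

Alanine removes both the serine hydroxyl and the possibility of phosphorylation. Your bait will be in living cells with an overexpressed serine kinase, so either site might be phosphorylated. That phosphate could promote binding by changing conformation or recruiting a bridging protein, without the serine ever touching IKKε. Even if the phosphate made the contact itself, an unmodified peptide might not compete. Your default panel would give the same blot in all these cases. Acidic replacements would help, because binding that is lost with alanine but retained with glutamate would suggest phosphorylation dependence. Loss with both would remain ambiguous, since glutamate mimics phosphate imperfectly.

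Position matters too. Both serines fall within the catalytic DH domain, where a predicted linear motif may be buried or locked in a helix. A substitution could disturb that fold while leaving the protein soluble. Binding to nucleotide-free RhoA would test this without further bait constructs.

Yet even a properly folded mutant could fail to bind if the cell held it inactive. You have an inhibitory site at S886, so I need to consider whether changing either candidate alters how heavily that site is phosphorylated. Input and solubility blots would not show this, and a blank IKKε lane would look just like a lost contact.

First principles give neither the direction nor the size of such an effect. The experimental evidence for GEF-H1, limited mostly to overexpression, is that alanine at 399 markedly increases S886 phosphorylation and alanine at 324 does so modestly. IKKε binding falls accordingly and comes back when S886A is added. Your rule could therefore build a peptide around a serine that the interaction can do without.

I would postpone the acidic variants and order eight constructs, namely your default four plus S886A, S324A/S886A, S399A/S886A and S324A/S399A/S886A. Measure phospho-S886 alongside bound IKKε, dividing both by precipitated bait, and compare every mutant with its own parent background. Full rescue would point to regulation, while partial rescue would leave room for both roles. Only a serine that remains necessary on the S886A background should go forward as a candidate contact.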